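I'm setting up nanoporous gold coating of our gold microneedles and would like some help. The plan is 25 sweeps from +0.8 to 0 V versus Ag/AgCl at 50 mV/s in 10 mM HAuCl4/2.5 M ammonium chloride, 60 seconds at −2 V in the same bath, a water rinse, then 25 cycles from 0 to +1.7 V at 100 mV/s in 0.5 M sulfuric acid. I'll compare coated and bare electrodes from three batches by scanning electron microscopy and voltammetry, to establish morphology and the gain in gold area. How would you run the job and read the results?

Run it as planned. You should get a dark, sponge-like gold coating with many times the bare electrode's area.

The sweeps deposit gold, and at −2 V hydrogen bubbles template the pores as more gold grows. Some chloride could linger from that bath, but rinsing removes the bulk, and micrometre-scale pores exchange their contents in seconds. The 25 acid cycles then repeatedly form and strip gold oxide, displacing adsorbed chloride, so it should not distort your comparison. Overlapping final cycles tell you the surface has settled.

Record coated and bare electrodes in fresh acid with identical limits, scan rate and exposed geometric area. Integrate the oxide reduction peak near +0.9 V after baseline subtraction. The coated-to-bare charge ratio is your area gain, and dividing charge by roughly 390 µC/cm² gives an approximate absolute area. Report the mean and spread across the three batches.

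By SEM, examine tips, shafts and bases for even coverage and intact points. Expect larger bubble-templated pores with finely branched, nanoporous walls, against comparatively smooth bare gold.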